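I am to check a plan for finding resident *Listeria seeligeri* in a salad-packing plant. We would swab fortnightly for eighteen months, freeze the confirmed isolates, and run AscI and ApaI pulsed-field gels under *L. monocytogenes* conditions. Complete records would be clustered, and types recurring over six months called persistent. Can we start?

"Complete records" is a filter, with a standard taken from a different organism. Standards set on cooperative material can shut out a whole class of valid specimens. Criteria for proton currents in robust cells, for instance, would probably reject many real recordings from small tumour-derived immune cells, whose faint signals are distorted by leak.

The class at risk here is any lineage that one enzyme cannot type. Some *L. innocua* clones, including dominant residents, give good AscI patterns and no usable ApaI pattern. I don't know that *L. seeligeri* does this, but if so, we could miss the plant's oldest inhabitant.

We can start once the inclusion rule changes. I'll admit all acceptable AscI patterns and cluster them alone. Each ApaI failure gets a single fresh-plug repeat beside a known cutter. If the control works and the plug digests with AscI, a second failure enters the pulsotype as "ApaI non-typeable". To settle the suspicion, I'll check whether failures track particular AscI types across runs, as a strain property should.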